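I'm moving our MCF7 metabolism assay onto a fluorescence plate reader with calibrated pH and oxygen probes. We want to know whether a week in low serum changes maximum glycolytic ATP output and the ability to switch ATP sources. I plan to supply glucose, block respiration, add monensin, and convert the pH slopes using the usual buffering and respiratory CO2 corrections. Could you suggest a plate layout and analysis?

The most useful addition is a set of sugar-free wells for each serum condition. After respiratory inhibitors and monensin, MCF7 cells given no sugar can still show about a sixth of the glycolytic capacity seen with glucose, even with your corrections. Your reader also infers glycolysis from acid, so your calculation would count this floor as ATP production.

1. For each serum condition, lay out wells for 10 mM glucose, wells for 2 mM glutamine alone, and cell-free blanks.
2. Starve all of them for 25 minutes. Add fuel, then 1 µM rotenone plus 1 µM myxothiazol, then 100 µM monensin, recording after each addition.
3. Compare glutamine wells with blanks after monensin. Their earlier readings won't help, because they sit near zero even when a floor follows.
4. If they match the blanks, confirm that the cells are attached and the glucose wells responded, then analyze as you planned.
5. If they clearly exceed the blanks, convert their signal to an apparent capacity, F, in the same per-cell units as the glucose capacity, G. Report F for each serum condition.
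6. Give glycolytic capacity as both G and G − F. With oxidative capacity O unchanged, give total capacity as O + G and O + G − F. Calculate flexibility from each version.

The subtraction shows how far your numbers might be overstated. It hasn't been validated as a correction, since glucose wells may not carry the same signal.

If the serum comparison comes out the same both ways, report that conclusion with both sets of numbers. If it changes, measure lactate release and proton production over the same post-drug interval in glucose and glutamine wells. Keep the capacity wherever you find about one lactate per proton, and remove the excess wherever acid clearly outruns lactate.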